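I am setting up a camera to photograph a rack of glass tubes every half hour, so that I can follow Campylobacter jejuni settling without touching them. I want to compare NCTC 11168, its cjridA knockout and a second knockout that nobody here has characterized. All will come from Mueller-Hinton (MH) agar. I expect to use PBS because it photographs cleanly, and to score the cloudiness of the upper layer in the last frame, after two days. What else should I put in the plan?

Change the medium and the frame you score. Make MH broth with 0.002% Tween-20, at about 24 hours, your main comparison. The cjridA knockout reliably settles less than its parent there. It seems to look normal in PBS and plain MH, and by 48 hours even with detergent. Those failures are known only by anecdote, but your plan risks both, and the camera makes them easy to check.

1. Add an aflagellate control, such as a pseC mutant.
2. Divide each culture among PBS, plain MH and MH with Tween-20. Whether the detergent helps with your second knockout is an open question, so it needs all three.
3. Put 5 mL at OD600 1.0 into each glass tube, and remove the top 1 mL for a starting OD reading.
4. Leave the rack undisturbed in air at room temperature. Fix the exposure, use lighting that does not warm the tubes, and include a blank of each medium.
5. Compare the frames at about 2, 6, 24 and 48 hours. Early frames matter because the strains might differ in a plain medium before both have cleared.
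6. Check your image scores against the OD600 of the top 1 mL from a separate tube for each time. Calculate the drop as 100 × (starting OD − later OD) / starting OD.

Expect the parent to settle and the pseC mutant to stay cloudy, with cjridA between them in the Tween-20 broth at 24 hours. Well-behaved parent and pseC tubes do not by themselves prove that you could see a partial defect.

For the second knockout, keep PBS or plain broth if either separates it from the parent, and score the clearest time. If only Tween-20 does, use that and confirm by complementation. If nothing does, assess its flagella by motility and microscopy, and include MH agar, since the cjridA motility defect disappears on Brucella and brain heart infusion agar.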